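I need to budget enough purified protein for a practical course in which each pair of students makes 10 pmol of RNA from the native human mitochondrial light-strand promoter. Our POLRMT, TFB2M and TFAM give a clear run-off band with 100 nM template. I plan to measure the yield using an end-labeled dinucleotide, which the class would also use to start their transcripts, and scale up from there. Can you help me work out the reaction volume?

Switch both the pilot and the class to the 5′-phosphate-labeled trinucleotide covering +1 to +3 before scaling anything. Your dinucleotide can slide on the opening repeat or be consumed in dead-end trimers, which would probably inflate your protein budget. A trimer ending on the different base at +4 looks safer but initiates poorly. The homopolymer trimer gives efficient, full-length extension.

Confirm the product's size, then multiply total primer concentration by the run-off band's share of lane counts. The volume per pair, in microliters, is 10 divided by that micromolar yield.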